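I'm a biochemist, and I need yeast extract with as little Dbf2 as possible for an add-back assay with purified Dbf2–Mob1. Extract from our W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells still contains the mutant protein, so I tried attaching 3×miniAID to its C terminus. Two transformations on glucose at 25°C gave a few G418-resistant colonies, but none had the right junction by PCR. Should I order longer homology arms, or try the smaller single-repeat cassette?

Neither change will solve this, because your correct integrants are dying. Dbf2-2 is barely adequate without Dbf20, and a C-terminal miniAID, whether single or triple, makes it insufficient even on glucose without auxin. Discard those colonies.

Change the recipient instead. Integrate CDC14-TAB6-1 and confirm it by sequencing. This dominant allele relaxes the retention of Cdc14 in the nucleolus, so cells need less Dbf2. Now repeat your triple-repeat transformation at 25°C, checking both the junction and the dbf2-2 mutations.

Expect healthy clones that still stop multiplying when degradation is induced. Verify this at 30°C on 2% raffinose and 1% galactose, with and without 0.1–0.25 mM indoleacetic acid, including YPD plates and the untagged parent as controls.

Before scaling up, blot samples taken over time after induction and harvest when the protein is lowest. Lack of growth alone does not establish depletion. Check budding, DNA content and lysis as well. Finally, make your control extract from identically treated, stage-matched bypass cells, since deregulated Cdc14 could dephosphorylate your assay's substrates.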